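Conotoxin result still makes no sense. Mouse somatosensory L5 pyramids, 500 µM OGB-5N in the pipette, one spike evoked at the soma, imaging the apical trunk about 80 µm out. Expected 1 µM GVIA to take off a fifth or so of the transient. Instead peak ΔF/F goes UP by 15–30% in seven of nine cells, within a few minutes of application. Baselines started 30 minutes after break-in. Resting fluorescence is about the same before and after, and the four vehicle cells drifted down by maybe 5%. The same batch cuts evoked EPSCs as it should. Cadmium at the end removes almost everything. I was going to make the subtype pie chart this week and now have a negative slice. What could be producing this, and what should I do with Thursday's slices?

My best bet is that the increase is real. N-type calcium entry can activate BK potassium channels that repolarize the spike, so blocking it can broaden the spike and admit more calcium through other subtypes. This coupling doesn't hold everywhere, so check it in your cells. Your controls argue against loading, drift or bad toxin.

First, overlay your existing spikes before and after GVIA. Look for broadening or a smaller afterhyperpolarization, though an unchanged somatic spike won't exclude a dendritic effect. For that, patch the trunk at 80 µm or image JPW1114 there at 20 kHz in 8 to 10 cells.

On Thursday, test these in order of likelihood:

1. Lost BK activation broadens the spike. Take a baseline in 1 µM iberiotoxin or 10 µM paxilline, then add GVIA. If BK is responsible, the increase should vanish or reverse. Then 1 − (both drugs)/(BK blocker alone) estimates the N-type share, though only for the broadened spike. Paxilline sticks to tubing, so run GVIA-only controls first.
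2. Lost SK activation boosts the dendritic spike. If the increase survives BK block, add 100 nM apamin to the baseline.
3. Reduced transmitter release relieves dendritic inhibition. This is less likely in a quiet slice, but you can repeat in 10 µM NBQX, 50 µM AP5, 10 µM gabazine and 1 µM CGP 55845.

If none explains it, apply a fixed spike waveform to nucleated patches with sodium and potassium currents blocked. That gives clean subtype fractions, albeit somatic ones.

Drop the pie chart, since it assumes each blocker leaves the spike unchanged. T-type blockers can also shrink it, inflating their share. Plot each drug's signed effect with individual cells instead.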